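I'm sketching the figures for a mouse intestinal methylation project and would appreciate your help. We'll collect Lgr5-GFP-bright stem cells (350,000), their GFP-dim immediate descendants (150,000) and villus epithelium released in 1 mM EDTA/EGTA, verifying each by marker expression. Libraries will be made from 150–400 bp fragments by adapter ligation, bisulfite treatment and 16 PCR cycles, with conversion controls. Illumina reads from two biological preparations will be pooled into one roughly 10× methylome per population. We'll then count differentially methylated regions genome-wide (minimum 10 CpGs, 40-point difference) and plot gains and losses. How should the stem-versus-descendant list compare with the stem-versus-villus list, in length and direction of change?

Let's start with how far apart these cells are. The GFP-dim cells are only a division or two from the stem cells, and villus cells are a few days further on. All share an established intestinal methylome. A 40-point shift across ten CpGs is a big demand, most plausibly met where enterocyte enhancers switch on and gradually lose methylation.

Could sampling noise fill our lists? Ten CpGs at 10× give us about 100 calls per population, so the standard error of a difference is roughly seven points at intermediate methylation, and smaller near the extremes where most regions sit. Linked CpGs and PCR duplicates reduce the independent information, so thinly covered regions could slip through, especially from our 150,000 descendants. But those cells still supply roughly 0.9 µg of DNA, a workable input. If we deduplicate, require coverage and check that both preparations agree, noise shouldn't set the pattern.

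We might also worry about lymphocytes in the unsorted villus fraction. Even 10% contamination shifts methylation by at most ten points, well short of our threshold.

So we should sketch a stem-versus-descendant list that is empty or nearly so, with too few regions to assign a direction. The stem-versus-villus list should be longer but still short, at a rough guess tens to low hundreds, and dominated by losses in villus, largely at enhancer-like regions near genes induced during differentiation. Gains should be a small minority. At those same regions, we'd expect the descendants to look stem-like or partway towards villus.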